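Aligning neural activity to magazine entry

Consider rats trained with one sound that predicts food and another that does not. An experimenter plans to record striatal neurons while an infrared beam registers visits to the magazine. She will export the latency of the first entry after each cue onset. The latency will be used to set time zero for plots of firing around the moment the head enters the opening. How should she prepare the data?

A single magazine measure is risky when it is used to judge whether an animal has learned. Rats express the same food discrimination variously in entries, time and latency, so studies of learning should report all three. Here, however, latency locates a movement on the recording clock. No rat is being classed as a learner or nonlearner, and latency supplies exactly the information required. The ordinary alignment procedure applies.

1. Put the chamber and the recording system on a common clock. Send synchronization pulses to both, and check their agreement at the beginning and end of the session so that any drift can be corrected.

2. For each trial, find the first new beam interruption between cue onset and cue offset. Its timestamp is the cue onset time plus the latency.

3. Omit trials with no entry, since they contain no event to align to. Set aside trials on which the head was already in the magazine at cue onset. Record how many trials fall into each category.

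4. Subtract the entry timestamp from each spike time. Keep a fixed window, such as two seconds on either side.

5. Draw a raster for each neuron, keeping the two cues separate. Sort trials by latency and mark cue onset and food delivery, which helps reveal activity tied to those events.

6. Count spikes in equal bins, for example 50 milliseconds wide, and sum across trials. Divide each total by the number of trials multiplied by the bin width in seconds to obtain spikes per second.

7. Check a sample of timestamps against video to confirm that the beam marks head entry.

Entry counts, percent time and composite scores would make none of these timestamps more accurate. The experimenter should export latency as planned and align her recordings to it.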